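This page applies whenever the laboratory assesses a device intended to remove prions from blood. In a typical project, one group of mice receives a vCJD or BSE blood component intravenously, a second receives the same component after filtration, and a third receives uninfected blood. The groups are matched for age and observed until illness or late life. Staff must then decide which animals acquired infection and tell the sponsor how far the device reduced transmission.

1. Check each mouse for limb and tail weakness before culling, and sample all three groups completely. Animals that seem well beyond two years can carry spinal deposits, although their frequency with mouse rather than primate donors is uncertain.

2. Always take the full spinal cord and dorsal roots. Give fixation priority at cervical, thoracic and lumbar levels, and freeze short intervening lengths. Abnormal prion protein (PrP) may occupy just part of the cord and escape blotting even there.

3. Fix half the spleen and half the brain, including brainstem. Freeze the rest for proteinase K western blots. These identify classical disease, but used alone they can miss roughly half of neurologically affected mice.

4. Immunostain all fixed tissues for PrP, for example with SAF-32, even when blots are blank. Establish pretreatment on known positive and old uninfected cord so that background is not read as infection.

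5. Grade spongiform change and neuronal vacuolation on coded haematoxylin and eosin slides for each brain region and cord level. Take thresholds from the uninfected group, because ageing also produces vacuoles.

6. Assign a status. "Infected" means resistant PrP or specific deposits at any site, with spinal-only and symptom-free animals listed separately. "Suspected" means unexplained neurological signs or above-threshold lesions without PrP, since such disease can still transmit. "No infection detected" requires the absence of signs, lesions and abnormal PrP. An otherwise negative mouse without cord histology is "indeterminate".

7. Seek alternative diagnoses for suspects, and bioassay frozen tissue where doubt matters. PMCA and RT-QuIC can miss atypical disease, so negative results settle nothing.

8. Report efficacy as 1 − (filtered attack rate / unfiltered attack rate), with confidence intervals, counting first blot positives, then all infected mice, then suspects too. Atypical forms make up more of the disease after plasma than after buffy coat, so filtration might shift cases out of the blot's view. Declining efficacy across the three figures warns of this.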